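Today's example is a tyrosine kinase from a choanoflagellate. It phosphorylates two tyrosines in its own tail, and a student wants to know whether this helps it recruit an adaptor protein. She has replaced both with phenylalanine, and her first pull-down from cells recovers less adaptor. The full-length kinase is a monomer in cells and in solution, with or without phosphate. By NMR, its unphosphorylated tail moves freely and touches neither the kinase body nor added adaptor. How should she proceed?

She should keep the phenylalanine mutant and read it as the unphosphorylated protein. Phenylalanine is tyrosine without the hydroxyl, so it is a reasonable stand-in wherever that hydroxyl makes no important contact.

You may remember a family in which this reasoning can fail. In Wzc-like bacterial kinases, an unphosphorylated tail can grip the next subunit through a tyrosine hydroxyl. Adding phosphate breaks the grip, and so does removing the hydroxyl. The mutant then imitates the phosphorylated protein, and you get the direction backward. For those enzymes, you leave the tail alone and compare an inactive kinase, a phosphatase mutant and the double mutant.

But look at what our student knows. Her protein is a monomer, so there is no neighboring subunit to grip. Her unphosphorylated tail also touches neither its own kinase nor the adaptor. There is no such contact for her substitution to destroy.

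Her experiment is therefore the ordinary one. First, she expresses wild type and mutant with the same tag at similar levels, alongside an untagged control. Second, she lyses the cells with phosphatase inhibitors, so that the phosphate survives handling. Third, she pulls down the kinase and blots for the tag, phosphotyrosine and the adaptor. She should confirm that wild type is phosphorylated and that the mutant loses that signal. Fourth, keeping within the linear range of detection, she subtracts the control background and divides the adaptor signal by the recovered kinase signal. That division matters, because a scarcer kinase would bring down less adaptor even if it bound perfectly well. Finally, she repeats the comparison with independent cultures.

If the mutant consistently brings down less adaptor per kinase, she can conclude that tail phosphorylation promotes recruitment. Single replacements will then tell her which tyrosine contributes more.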